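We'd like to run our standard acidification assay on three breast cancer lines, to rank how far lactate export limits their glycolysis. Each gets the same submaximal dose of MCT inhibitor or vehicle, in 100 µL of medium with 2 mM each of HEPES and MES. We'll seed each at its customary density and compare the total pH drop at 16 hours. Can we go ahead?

Not quite yet, because the quantity you record also acts on the process producing it. When waste slows its own formation, fast and slow cultures drift towards similar endpoints. And when its escape is only partly blocked, internal build-up can bring the rate back up.

Acid in your densest control wells may restrain glycolysis and shrink the apparent drug effect. Retained lactate may shrink it further, while drug-induced acidification of the cytoplasm would enlarge it. Your ranking could mostly reflect seeding and pH regulation. That is a suspicion drawn from pancreatic cells. Results conflict, and breast lines can remain suppressed for days, so examine each line.

Match densities and starting pH, read repeatedly, and sum the pH changes multiplied by buffering capacity, verifying the total with a lactate assay. Use the slopes after any lag, and follow intracellular pH with cSNARF1. Equal doses needn't inhibit equally, so measure each line's permeability by rapid removal of 30 mM lactate. Rank the lines by sustained flux lost relative to permeability lost, under conditions that leave intracellular pH unchanged.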